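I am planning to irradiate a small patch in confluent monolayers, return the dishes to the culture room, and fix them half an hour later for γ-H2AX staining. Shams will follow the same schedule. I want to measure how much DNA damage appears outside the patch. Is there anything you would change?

Leave the dishes warm and motionless, in the same medium, from irradiation until fixation. Cells appear to regenerate the damage signal, and carrying them probably dilutes the local messengers sustaining that relay. Damage can then fall even millimetres away. Shams have no such signal to lose, so they cannot correct this.

The evidence is limited, so if you must move dishes, measure the bias as stationary minus moved damage, each sham-subtracted, at the same distance and fixation time. Otherwise, report your values as probable underestimates of the undisturbed response.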